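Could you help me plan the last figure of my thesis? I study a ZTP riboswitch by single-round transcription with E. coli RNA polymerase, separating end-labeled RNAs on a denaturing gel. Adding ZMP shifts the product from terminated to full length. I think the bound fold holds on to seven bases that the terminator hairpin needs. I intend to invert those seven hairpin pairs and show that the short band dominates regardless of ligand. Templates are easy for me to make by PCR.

Use that easy template supply to make graded mutants, each with its own termination control. A hairpin can keep its pairing, GC content and U-tract yet stop polymerase poorly after as few as four inversions beside the loop. Your seven-pair version could therefore give mostly full-length RNA even if your model is correct.

1. Mark the seven terminator pairs whose 5′ bases also pair in the bound fold.

2. Beginning nearest the loop, invert one pair, then two, and continue to seven. Repeat from the opposite end. Make the small mutants first and leave no gaps, because the useful range may be only two or three inversions.

3. For wild type and each mutant, prepare a second template lacking the aptamer, including the upstream strand of the antiterminator. These matter most, since they show what each hairpin does without a competitor. A U-tract mutant cannot give you that information.

4. Transcribe the complete templates with and without ZMP beside the shortened ones, in replicate and at identical temperature and nucleotide concentrations.

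5. Subtract gel background and calculate readthrough as full-length signal divided by the sum of full-length and terminated signals. End-labeled RNA needs no length correction.

6. Accept mutants whose shortened templates behave like shortened wild type, judging differences against replicate variation and the size of the ZMP response.

An accepted mutant that terminates with or without ZMP supports loss of antitermination. Build the figure around the smallest such mutants, and check that both directions agree. If both templates of a mutant read through, its terminator is damaged and your model has not been tested. If only the complete template does so in both conditions, suspect an unintended fold with upstream RNA.

The numbers above rest on cellular reporters for a single terminator, so your gels must establish your own range. If no mutant qualifies, alter the antiterminator's upstream strand wherever ligand binding allows.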